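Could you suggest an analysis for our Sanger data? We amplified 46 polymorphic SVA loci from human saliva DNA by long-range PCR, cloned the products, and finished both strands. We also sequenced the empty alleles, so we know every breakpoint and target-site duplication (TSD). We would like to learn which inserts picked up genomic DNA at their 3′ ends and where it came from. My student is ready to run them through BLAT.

An SVA can carry as little as about 9 bp from its parent's flank, often just the parent's TSD, and longer pieces may recur in sibling insertions. A BLAT search requiring 30 bp and a unique hit would miss both kinds. Your finished sequences are accurate enough to recover them.

1. Align each clone to its subfamily consensus and extract everything except poly(A) between the element and its downstream TSD, however short. Disregard isolated tail substitutions, which are common. Do not insist on an internal tail or a second polyadenylation signal. Turn masking off, since you should expect repeats in half or more of the segments.

2. Search the genome with the longer pieces and examine every strong hit. One that is followed by poly(A), or lies with an SVA inside a single TSD pair, is probably another transduced copy. The origin has neither feature and is usually found in chimpanzee. Place composite segments piece by piece, counting that insertion once.

3. Check upstream of each origin for a source SVA, using both reference genomes and your own loci. Its TSD should appear within the carried segment. A clear origin is enough even without a source, which may be rare or lost.

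4. For pieces too short to search, shortlist parents by subfamily and shared variants, then align the entire insert to each parent plus flanks. Accept the call if the extra bases match what immediately follows the parent's tail, beginning with the parent's TSD. Keep this distinct from your insert's own TSD. Record unmatched pieces as unresolved.

5. Cluster inserts that share a segment and verify that they point to the same origin.

6. Estimate accidental exact matches as N/4^k, for N candidate parents and k bases. The false-positive rate is not established, and this formula flatters A-rich matches, so use unrelated SVA flanks to choose the shortest length you trust. Present your rate both including and excluding short calls.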